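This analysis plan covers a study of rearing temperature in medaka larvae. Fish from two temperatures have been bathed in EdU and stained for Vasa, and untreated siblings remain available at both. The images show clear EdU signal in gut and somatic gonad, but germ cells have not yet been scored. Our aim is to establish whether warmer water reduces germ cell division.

Before comparing temperatures, we will validate the label in germ cells themselves. In zebrafish at 8–13 days post fertilization, immersion can leave multiplying germ cells without EdU while most somatic neighbors label. Our bright soma therefore cannot justify calling any germ cell quiescent. Findings vary between laboratories, and whether this applies to medaka needs checking.

1. We will count germ cells in control siblings every two days. If numbers climb while EdU labels none, we will reject that readout.
2. We will stain siblings for Vasa and phospho-histone H3 (pHH3), an endogenous marker, developing pHH3 with an HRP secondary and fluorescent tyramide. Conditions will be set against a no-primary control.
3. In whole-gonad stacks spaced at most 5 µm apart, we will accept nucleus-wide pHH3 as positive, since mitotic figures alone omit prophase.
4. Each gonad will yield 100 × pHH3-positive germ cells / all germ cells.

This approach can mark around half of zebrafish germ cells, but medaka will need its own baseline. We will compare matched stages, treat the index as relative, and confirm differences with counts and TUNEL.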